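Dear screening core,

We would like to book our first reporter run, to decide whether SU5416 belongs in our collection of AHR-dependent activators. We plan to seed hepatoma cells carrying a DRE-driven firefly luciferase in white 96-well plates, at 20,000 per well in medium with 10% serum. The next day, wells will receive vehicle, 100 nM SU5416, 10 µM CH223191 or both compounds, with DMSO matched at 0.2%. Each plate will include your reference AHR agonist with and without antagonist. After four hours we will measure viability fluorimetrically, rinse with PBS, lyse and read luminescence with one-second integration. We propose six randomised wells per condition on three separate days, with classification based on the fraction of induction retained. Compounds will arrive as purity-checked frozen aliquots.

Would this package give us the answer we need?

Your classification depends on what it means when light persists in the presence of CH223191, so I am working backwards from that result. It could mean that SU5416 acts independently of AHR. It could also mean that SU5416 activates AHR and this antagonist fails to stop it. CH223191 is ligand-selective: it blocks dioxin-like agonists well but can be much weaker against other structural classes. SU5416 is an oxindole, so I would not assume that a hundredfold excess ensures blockade, although results differ between labs on whether it escapes this antagonist. Our reference agonist would show that the antagonist works against that reference, without validating it against your compound.

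Next I consider what else changes the light. Luminescence reflects the amount and activity of luciferase, and some small aromatic compounds stabilise the enzyme in cells, raising the signal after washout without any extra transcription. That is possible here, although less likely at 100 nM over four hours. It would also resist the antagonist, so an artefact and a true AHR agonist could give the same retained fraction.

Other concerns look smaller. SU5416 is coloured, but the low concentration and PBS rinse make optical interference unlikely. The short exposure and viability measurement cover gross toxicity. Serum may bind compound or raise basal AHR activity, but the vehicle and antagonist-only wells define those baselines. Kinase inhibition could affect the reporter indirectly, which again makes dependence on the receptor the thing to establish. Strong suppression by CH223191 would be supportive, whereas weak suppression could wrongly exclude a real activator.

I would book the run with one addition: treat the reporter line and a matched AHR-knockout derivative with vehicle, SU5416 and the reference agonist, and measure endogenous CYP1A1 mRNA. Induction that disappears without AHR should decide inclusion, even if CH223191 leaves the luminescence intact, and this readout also bypasses luciferase artefacts. I am confident that the present package risks a false negative, though I cannot say how completely the antagonist will block SU5416 in your cells.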